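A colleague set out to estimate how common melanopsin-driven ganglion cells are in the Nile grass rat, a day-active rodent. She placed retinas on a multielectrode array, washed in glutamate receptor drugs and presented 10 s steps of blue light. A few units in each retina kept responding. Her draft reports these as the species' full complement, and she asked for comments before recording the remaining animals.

Counting the responses that survive blockade is where almost anyone would start, but in mice it finds only about a third of putative melanopsin cells, probably mostly M1. Weaker currents probably modulate synaptically driven spikes without producing any alone. The remaining retinas need a drug-free classifier as well.

1. Use this species' pigment sensitivities to design melanopsin-high and melanopsin-low spectra with equal excitation of each cone opsin. Both must transiently saturate rods, or rod differences could pass for melanopsin.
2. Dark-adapt for 90 minutes. Before any drug, interleave ten 10 s steps of each spectrum, separated by 80 s of darkness.
3. Score a unit positive if the high spectrum gives more firing in the last 5 s or the 10 s after offset (t-test, p < 0.0025), without a similar gain in the first 0.5 s. Widespread onset differences call for better matching or more light.
4. Add 80 µM DNQX and 130 µM DL-AP4, and make sure 500 ms flashes no longer evoke responses.
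5. Give ten 10 s steps at 460 nm, 90 s apart, at about 15.7 log melanopsin-effective photons/cm²/s. Slide a 10 s window from onset to 15 s after offset, and test peak firing against the preceding 10 s baseline (p < 0.0025).
6. Keep every unit that passes either test. This matters most, because the two sets hardly overlap, probably because bright light drives M1 cells into persistent firing or depolarization block. Describe spectral-only units as putative non-M1, since their intrinsic photosensitivity is unproven.

Experience elsewhere is mixed, and these mouse settings may not transfer. She should compare her yield with grass rat anatomy and run melanopsin-knockout mouse retinas on the same rig, with spectra rematched. Roughly a third of positives could be false, while the weakest subtypes may still escape detection.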